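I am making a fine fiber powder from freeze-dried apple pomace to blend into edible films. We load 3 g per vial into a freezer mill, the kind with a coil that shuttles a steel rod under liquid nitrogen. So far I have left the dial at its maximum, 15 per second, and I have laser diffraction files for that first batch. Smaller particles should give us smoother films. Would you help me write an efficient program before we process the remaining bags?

The dial deserves attention before the timer. Fineness can peak at a middle rate, and running flat out may roughly double the diameter. Longer runs are unlikely to close that gap and can even coarsen the powder.

Prepare a 3 g vial for each of 8, 10, 12 and 15 per second. Precool for 5 minutes, then run four 3-minute cycles separated by 1-minute cooling pauses. Keep the rates closely spaced, because being two units off can add about half to the size.

From each diffraction file, calculate D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction at diameter dᵢ. Favor the lowest value, but also inspect D90, the 90th-percentile diameter, since coarse fragments will roughen your films.

With that rate fixed, try cycle lengths from 1 to 5 minutes and keep the shortest beyond which little improves. Finally, mill new portions at the chosen and adjacent rates to see whether the ranking holds. These starting values rest on limited experience with dried root, so trust your pomace results, and recheck if you change the vial or fill.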